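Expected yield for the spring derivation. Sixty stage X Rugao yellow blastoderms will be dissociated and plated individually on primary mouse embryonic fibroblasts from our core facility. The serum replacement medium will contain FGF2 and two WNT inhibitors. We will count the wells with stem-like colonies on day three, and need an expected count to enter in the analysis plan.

As drafted, the plan should yield only about six positive wells, despite both inhibitors. On STO feeders, we would expect close to sixty, although the reason for this advantage is unknown.

We will therefore substitute inactivated STO, using avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2, and plan for about six passages of useful growth. The facility's fibroblasts will be admitted only if they equal working STO feeders in a parallel test on pooled spare embryos. Our forecast, on STO, is nearly all wells positive.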